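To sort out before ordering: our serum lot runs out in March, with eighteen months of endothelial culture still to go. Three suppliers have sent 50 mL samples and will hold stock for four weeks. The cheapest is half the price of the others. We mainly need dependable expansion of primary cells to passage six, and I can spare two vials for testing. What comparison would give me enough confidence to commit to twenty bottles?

I'd grow your cells to passage six in all three sera alongside the current lot, and buy the cheapest if it keeps up. Price says little about performance.

Thaw both vials now, ideally early passage and from different donors. Recover them in your current medium, then split each into the four sera in duplicate T25s. At 5% serum, each sample makes a litre, which is plenty. At 10 to 20%, use six-well plates. Seed at 5,000 cells per square centimetre, keep coating and supplements identical, and count at every split.

Plot cumulative population doublings against time. I'd accept doubling times within about 15% of the current lot for both vials, with cobblestone morphology and no late slowing or excess of large, flat cells. At the end, check VE-cadherin staining and run the assay you depend on most. If the cheapest fails or is borderline, take the better of the other two.

Four weeks is just enough for four or five passages, so ask for an extension now. Before ordering, check endotoxin on the certificate, get written confirmation that all twenty bottles match the tested lot, and make sure the expiry covers your eighteen months. Keep some old serum frozen for troubleshooting.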